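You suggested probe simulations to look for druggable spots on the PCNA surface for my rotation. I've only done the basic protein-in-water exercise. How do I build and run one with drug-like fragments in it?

Build it like your protein-in-water exercise, with some water replaced by small probes that represent pieces of drugs. I would start with separate boxes of isopropanol, acetonitrile and pyrimidine at 5% by volume, since they mix well with water, whereas larger fragments tend to clump. Take isopropanol all the way through first.

Use the whole human PCNA trimer, such as PDB 1VYM, repair missing internal loops, and set protonation for pH 7. In Amber, use ff14SB and TIP3P, and parameterise the probes with GAFF2 and AM1-BCC charges using antechamber and parmchk2. Pack probes and water around the protein with Packmol, leaving 12 to 15 Å of padding and allowing about one isopropanol per 80 waters. Neutralise and add 0.15 M NaCl in tleap. If you learned GROMACS, stay with it and use ACPYPE and gmx insert-molecules before solvating.

Minimise, heat to 300 K over 200 ps with the protein restrained, then equilibrate at 1 bar for 5 to 10 ns while releasing the restraints. Run five replicas of 50 to 100 ns per probe from different placements, using 2 fs steps with bonds to hydrogen constrained. Allow roughly a day per replica on a modern GPU.

Reimage, align on each subunit in turn, and count probe heavy atoms on a 0.5 to 1 Å grid with cpptraj. Divide by the density far from the protein and start contouring at five to ten times bulk. Promising sites attract several probe types and recur across replicas and subunits. Your positive control is the PIP-box pocket beside the interdomain connector loop, where p21 binds in 1AXC.

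Watch each trajectory before trusting its map. If probes clump or the protein starts unfolding, halve the concentration. For benzene and other greasy probes, SILCS is the better route, if you have access, because it adds repulsion to keep them apart. To explore full-sized fragments, dock them into snapshots of your best hotspots.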